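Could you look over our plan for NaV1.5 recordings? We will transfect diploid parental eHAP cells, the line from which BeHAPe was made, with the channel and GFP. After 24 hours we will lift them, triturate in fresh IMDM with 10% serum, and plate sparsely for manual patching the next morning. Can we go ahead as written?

Yes, once one question is settled. Whenever cells are worked on before a recording, their reaction to that work can dominate the outcome. Primary blood vessel cells, for instance, express plasmids poorly, probably because the incoming DNA sets off their innate defences. Closer to home, fresh medium and trituration make BeHAPe cells bleb, sometimes enough to prevent any gigaohm seal.

That trouble depends on a susceptibility of the BeHAPe line, probably an off-target mutation. You are using the parental cells, which do not show this blebbing, so it gives you no reason to change anything.

Lift the cells, resuspend them in fresh medium, and triturate until they separate. Plate them thinly enough to remain isolated overnight, then patch healthy green cells with your normal acceptance criteria.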